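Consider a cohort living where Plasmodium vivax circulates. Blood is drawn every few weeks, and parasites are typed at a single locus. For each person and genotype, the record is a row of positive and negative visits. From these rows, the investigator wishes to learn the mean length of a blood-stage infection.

With detection probability q, continuous infection produces positive, negative, positive with probability q²(1−q). Clearance followed by a matching relapse produces it with probability q². Only the fitted probabilities of those histories can otherwise separate them, and shorter durations can be offset by faster relapse. In practice, fitting tends toward that combination, understating both times, although the algebra does not guarantee it.

Therefore, simulate your schedule with means up to several times the estimate, refit under unchanged priors, and accept every mean that reproduces your result. Unless long durations are recovered, report a probable lower bound.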